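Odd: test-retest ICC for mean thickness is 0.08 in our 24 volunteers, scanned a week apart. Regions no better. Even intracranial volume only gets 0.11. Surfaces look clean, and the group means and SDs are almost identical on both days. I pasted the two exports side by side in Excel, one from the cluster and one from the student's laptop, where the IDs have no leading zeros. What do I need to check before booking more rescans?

Your rows are almost certainly mismatched. Without leading zeros, IDs sorted as text run 1, 10, 11, while padded ones run 01, 02, 03. That preserves means and SDs but destroys the ICC, which should exceed 0.95 for intracranial volume.

Convert both ID columns to the same format, join by ID with XLOOKUP, and confirm 24 unique matches. Then plot intracranial volume for day 1 against day 2. The points should hug the identity line, and mean thickness ICC should recover to around 0.8 or better. Trace any stragglers to their DICOMs for swapped labels.

If the two machines also did the processing, rerun both days on one with the same software version, as that can add smaller differences. You shouldn't need any rescans.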